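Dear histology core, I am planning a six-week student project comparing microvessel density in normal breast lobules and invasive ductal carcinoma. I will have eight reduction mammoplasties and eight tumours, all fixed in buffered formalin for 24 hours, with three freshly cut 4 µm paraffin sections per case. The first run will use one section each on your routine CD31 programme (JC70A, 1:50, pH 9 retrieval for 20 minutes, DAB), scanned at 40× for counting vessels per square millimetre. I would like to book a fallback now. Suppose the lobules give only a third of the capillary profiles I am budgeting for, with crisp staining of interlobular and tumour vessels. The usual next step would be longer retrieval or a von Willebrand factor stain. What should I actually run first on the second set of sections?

Crisp interlobular vessels would show that fixation, retrieval and detection had worked in the normal sections themselves. Lobular capillaries a fraction of a millimetre away receive essentially the same formalin, heat and antibody, and freshly cut sections exclude storage loss. Longer retrieval therefore has little to recover and risks lifting fatty tissue. Von Willebrand factor is also a poor rescue, because it is generally strongest in larger vessels and patchy in the smallest capillaries.

The shortfall could instead mean that the budget was too high, or that capillaries are present but overlooked. Between closely packed acini, the antibody may find only a thin, collapsed sliver of endothelium, giving too little DAB to be recognised as a vessel. Good staining of larger vessels does not exclude that, so an independent endothelial marker is needed.

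CD34 would ordinarily be the sensitive choice. Inside a normal lobule, however, that antibody would also bind the CD34-positive fibroblasts surrounding the acini and capillaries, burying small vessels in a brown meshwork. Invasive carcinoma stroma usually loses CD34, so the counting error would differ between the very groups being compared.

ERG avoids this difficulty. It gives a compact nuclear signal in endothelium even when the lumen is closed, while lobular fibroblasts and breast epithelium are negative. It also labels lymphatic endothelium, but CD31 shares that limitation. More importantly, many capillary profiles contain no nucleus in a 4 µm section, so ERG alone cannot supply an equivalent vessel count and is best read alongside CD31.

The fallback to book is an ERG and CD31 double stain in contrasting chromogens on both groups, with the CD31 conditions unchanged. Numerous lobular ERG-positive nuclei without convincing CD31 would indicate missed vessels, whereas agreement would support accepting the lower density. Confidence in this choice is fairly high, although either result remains plausible.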